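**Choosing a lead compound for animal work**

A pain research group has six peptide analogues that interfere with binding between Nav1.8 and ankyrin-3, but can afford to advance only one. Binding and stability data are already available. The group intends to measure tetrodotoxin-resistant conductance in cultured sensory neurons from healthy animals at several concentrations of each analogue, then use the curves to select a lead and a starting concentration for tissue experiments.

The ranking is meaningful only if the neurons can reveal the intended action. Resting neurons lose no measurable conductance when this binding is disrupted, whereas sensitized or injured neurons do. Curves from resting cultures will therefore tend to be flat, and the apparent winner may merely be toxic or block the channel directly.

Incubate cells for 24 hours with each analogue at nontoxic concentrations. Immediately before recording, sensitize each coverslip for 30 minutes at 37°C with 250 µM 8-Br-cAMP. Keep recording delays short and uniform, and interleave scrambled controls. Confirm that stimulation increases control conductance before fitting anything.

For every concentration, calculate fractional reduction as 1 − (mean stimulated analogue conductance/mean stimulated scramble conductance), using controls from the same culture. Fit these values against concentration and compare analogues with confidence intervals. Do not force the curves toward complete inhibition, since a good peptide may remove only about a third. This estimate has little evidence behind it, so establish the plateau locally. Finally, test the leading analogue in resting cells and investigate any reduction before advancing it.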